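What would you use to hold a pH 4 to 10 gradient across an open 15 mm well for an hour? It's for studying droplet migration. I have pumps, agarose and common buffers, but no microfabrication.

I'd line the floor with buffered agarose strips and run the droplets in a thin liquid layer on top. Buffers diffuse only about 2 mm in an hour, which smooths the steps while preserving the overall gradient. Feeding from the two ends alone would take a day or so to settle.

- Cast 1.5% agarose about 3 mm thick in 50 to 100 mM buffers, using acetate for pH 4 and 5, phosphate for 6 to 8, and carbonate for 9 and 10. Match ionic strengths with NaCl, since salt gradients also move droplets.
- Butt seven strips, each about 2 mm wide, together in the well. Leave them covered for 30 minutes.
- Add about 0.5 to 1 mm of unbuffered saline at the same ionic strength, wait 15 minutes, then add the droplets.
- Photograph a duplicate containing universal indicator at 0, 30 and 60 minutes. The profile won't be perfectly linear, and the ends will soften.

Shield the well from draughts and make the carbonate fresh. An all pH 7 floor with tracer beads will reveal any background drift.

If you need longer runs or the ends drift too far, pump pH 4 and pH 10 buffers through reservoirs behind agarose walls at either end, keeping the levels equal.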